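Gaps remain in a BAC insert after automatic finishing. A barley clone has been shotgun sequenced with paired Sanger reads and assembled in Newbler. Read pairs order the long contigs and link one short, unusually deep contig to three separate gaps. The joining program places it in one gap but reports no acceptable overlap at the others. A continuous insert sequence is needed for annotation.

The likely cause is a repeat whose copies were assembled together. Its contig can extend into the DNA beside one copy, leaving a tip that conflicts with the other locations. Software requiring both contigs to agree right to their ends then refuses valid joins.

To diagnose this, take 1,000 bases from each gap edge and search both strands of all contigs with BLASTN. Use identity above 95% and an E-value below 1e-10 as provisional filters on the matching segment. Look for correctly oriented hits that lead into the gap but leave a repeat tip unaligned. Judge these by eye, because no maximum tip length is established. Finding that tip beside another gap supports the diagnosis.

To repair the assembly, accept those overlaps and extend until the edges meet, reusing the repeat. Delete its conflicting tips before calling the consensus, retain the unique sequence, and include shared bases once. Forcing an untrimmed join would misplace DNA.

Confirm the result with read-pair spacing. Unsequenced stretches and long arrays of short repeats still require bench work.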